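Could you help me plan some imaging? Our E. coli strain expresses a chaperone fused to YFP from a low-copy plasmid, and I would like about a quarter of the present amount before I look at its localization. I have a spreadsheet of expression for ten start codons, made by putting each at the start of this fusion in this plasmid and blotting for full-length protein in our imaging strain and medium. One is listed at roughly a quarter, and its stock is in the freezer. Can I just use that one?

Yes, use that one. A codon table becomes a poor guide when it was measured on one coding sequence and is applied to another. Strengths can then shift severalfold and change order, even with the same promoter and ribosome-binding site, and you would need to screen starts on your target. Your spreadsheet already describes your target, in the plasmid, host and medium you will use. Randomizing the start would add work to find a level you already have.

Here is how I would proceed.

1. Streak the stock and confirm the plasmid's identity as you normally would.
2. Grow independent cultures under the spreadsheet's conditions, along with the original fusion strain and a strain without YFP.
3. Use the strain without YFP to measure background, and choose an exposure that shows the dimmer fusion without saturating the brighter one.
4. Image all three at the same growth stage and settings, then compare localization across replicate cultures.

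If you later swap the chaperone for another protein, measure the codons afresh on that fusion.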